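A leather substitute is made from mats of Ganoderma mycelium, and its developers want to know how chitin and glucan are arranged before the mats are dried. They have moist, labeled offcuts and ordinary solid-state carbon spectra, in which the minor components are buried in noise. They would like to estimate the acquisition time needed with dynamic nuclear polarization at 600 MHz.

Let one unenhanced scan give wall signal s and noise σ. With enhancement ε, N scans give signal Nεs and noise σ√N. Reaching a signal-to-noise ratio R therefore requires N = (Rσ/εs)². At a fixed recycle delay, raising ε from 1 to 30 cuts the time 900-fold.

Now consider where ε originates. Polarization passes from radical electrons to nearby protons, then spreads only a limited distance before relaxing. If dense wall material keeps the radical beyond that distance, ε stays near 1. This probably explains why stirring can fail regardless of duration, and it makes mechanical access the priority.

Accordingly, grind about 5 mg of washed mat for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Pack it wet and cool to about 100 K.

Because solvent can polarize independently, evaluate ε = I(on)/I(off) at the wall's 99–105 ppm peaks. Because distant radicals polarize slowly, low ε with buildup well beyond 3–5 seconds calls for regrinding. Thirty is only an extrapolation for this material, so calculate N from your measured value.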